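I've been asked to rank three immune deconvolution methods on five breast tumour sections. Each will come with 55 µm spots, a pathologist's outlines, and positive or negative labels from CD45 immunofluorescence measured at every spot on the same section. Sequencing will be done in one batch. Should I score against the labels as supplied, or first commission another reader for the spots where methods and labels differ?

A benchmark that involves hand-drawn regions makes me ask where its negatives come from. If they are merely the places nobody marked, overlooked positives get counted against any method that detects them. With pathology outlines, a whole missed infiltrate can push a good method below a poor one.

That requires spots to be called negative without being assessed. Mine will each have a marker measurement, independent of the expression estimates. An infiltrate that escapes the pathologist's eye will still stain for CD45 and be labelled positive, so a method that finds it gets the credit.

I'll use the supplied labels, calculate average precision and AUROC for each section, and rank the three methods without bringing in another reader.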